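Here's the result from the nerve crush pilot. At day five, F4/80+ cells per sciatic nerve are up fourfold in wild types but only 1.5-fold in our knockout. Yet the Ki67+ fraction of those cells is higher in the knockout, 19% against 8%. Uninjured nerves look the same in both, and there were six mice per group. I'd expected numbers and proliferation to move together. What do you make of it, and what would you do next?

My best bet is that the knockout recruits monocytes poorly. Most of the expansion after crush comes from blood, so fewer arrivals leave dividing residents as a larger share. Multiply it out and the dividing pools are similar: 4 × 8% is 0.32, and 1.5 × 19% is about 0.29. The higher fraction therefore needn't mean any extra proliferation.

I'd test these in order:

- For recruitment, count Ly6C-high CCR2+ monocytes in nerve and blood at days two and three. Low blood counts suggest a production or marrow release defect, while normal blood with few in the nerve suggests failed entry.
- For poor survival or stalled division, give a two-hour EdU pulse and stain for cleaved caspase-3, since Ki67 doesn't show that cells finish dividing.
- For a delayed response, add days seven and fourteen, and check myelin clearance, because slow degeneration also delays recruitment.

Keep about six mice per group, sample the same length of distal nerve, and report absolute counts, adding CD64, MerTK and Siglec-F to tighten the gate. Some dendritic cells also carry F4/80, so check that the Ki67+ cells are CD64+ MerTK+ before calling them macrophages, and use CD11c and MHCII to identify any that aren't. If you have spare pilot sections, stain those for cell death first.

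If recruitment is down, transfer equal numbers of differently labelled wild-type and knockout monocytes into injured wild types. Fewer knockout cells arriving puts the defect in the monocytes. Equal entry points towards the nerve, so measure Ccl2 there at day one.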